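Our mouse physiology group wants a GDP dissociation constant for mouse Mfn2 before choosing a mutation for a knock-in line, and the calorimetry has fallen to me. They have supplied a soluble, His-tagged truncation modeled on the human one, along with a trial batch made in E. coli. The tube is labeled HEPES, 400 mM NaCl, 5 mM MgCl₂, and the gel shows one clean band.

What catches my eye is that an MFN2 ortholog has been kept in magnesium and moderate salt. Purified that way, the human truncation holds on to E. coli nucleotide and is mostly dimer. A clean gel would reveal neither, and filled sites would depress my apparent stoichiometry.

The evidence covers only human protein, so I will measure carryover first. I will denature some of the trial batch, look for GDP and GTP by ion-pair reversed-phase HPLC at 254 nm, and size the native protein by gel filtration with light scattering.

If it is occupied, I will start again from cells with magnesium left out. Lysis and Ni-NTA will run in 1 M NaCl, followed by a night of dialysis in 800 mM NaCl. Magnesium returns only on the sizing column, in 20 mM HEPES at pH 7.5, 150 mM KCl and 5 mM MgCl₂.

I will then repeat both checks and make sure that the empty mouse protein stays soluble for the length of a run. If it does, I will titrate 80 µM protein with 1–2 mM GDP.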